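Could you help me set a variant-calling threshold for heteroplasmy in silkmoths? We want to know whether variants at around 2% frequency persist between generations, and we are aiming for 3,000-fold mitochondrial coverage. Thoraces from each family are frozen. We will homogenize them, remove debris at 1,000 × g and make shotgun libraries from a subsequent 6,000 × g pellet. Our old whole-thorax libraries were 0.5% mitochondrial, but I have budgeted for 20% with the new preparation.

Change the preparation before choosing a threshold. Moth thorax leaves abundant nuclear DNA in suspension after 1,000 × g, and your proposed pellet collects it. If it stays at 0.5% mitochondrial, you get 75-fold coverage, leaving only one or two reads per 2% variant.

1. Treat 6,000 × g as a cleanup. Transfer its supernatant, centrifuge that at 13,000 × g and build libraries from the resulting pellet. Run all spins for 10 minutes at 4 °C.
2. Optimize the cleanup on spare moths, because its transfer between species is uncertain. Test 2,000, 4,000, 6,000 and 8,000 × g, assaying both pellets and starting homogenate by mitochondrial and single-copy nuclear qPCR. Take the highest final ratio that leaves adequate library input.
3. Sequence a pilot and budget from its read fraction, since qPCR can overstate the gain.
4. Set your threshold above the error level in independent replicate preparations, requiring support on both strands. At 3,000-fold coverage, a 2% variant should contribute about 60 reads.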